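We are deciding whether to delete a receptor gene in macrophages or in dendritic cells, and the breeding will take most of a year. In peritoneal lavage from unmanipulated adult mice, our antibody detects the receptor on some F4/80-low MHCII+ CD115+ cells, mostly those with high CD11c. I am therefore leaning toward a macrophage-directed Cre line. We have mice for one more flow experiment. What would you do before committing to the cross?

Find out which lineage carries your receptor. CD115 cannot tell you, because that CD11c+ subset holds apparent conventional dendritic cells alongside monocyte-derived macrophages. Neither CD64 nor CD206 would settle it.

Repeat the surface stain cold, then fix, permeabilize and add anti-RELMα, gating against a fluorescence-minus-one tube. Among CD115+ CD11c+ cells, read receptor expression separately in RELMα+ macrophages and RELMα− dendritic cells. A signal concentrated in the negative fraction favors targeting dendritic cells. That identity is inferred from small experiments, so confirm Flt3L dependence if possible before breeding.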